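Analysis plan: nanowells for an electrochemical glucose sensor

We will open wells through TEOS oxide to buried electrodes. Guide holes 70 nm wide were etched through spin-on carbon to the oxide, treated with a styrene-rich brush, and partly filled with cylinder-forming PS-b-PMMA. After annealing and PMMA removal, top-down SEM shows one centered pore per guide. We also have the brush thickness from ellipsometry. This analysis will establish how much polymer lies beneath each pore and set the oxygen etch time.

Brush thickness will not serve as the residue estimate. A brush that makes carbon PS-wetting can leave TEOS PMMA-wetting. That floor collects its own PMMA layer, the attached PS blocks pile above it, and the cylinder ends on a plug tens of nanometers thick. Top-down images cannot exclude this.

1. We will coat blanket carbon and TEOS coupons, brushed and unbrushed, with lamellar PS-b-PMMA at 1.25 times its period, then anneal and inspect them optically.

2. With PS at the free surface, islands will be scored as PS-wetting and holes as PMMA-wetting. Bare oxide will provide the PMMA-wetting reference, since hot anneals bring the free surface toward neutrality.

3. Islands on brushed carbon together with holes on brushed TEOS will predict a thick plug. PMMA-wetting walls would fall outside this prediction.

4. We will measure the residue by cross-sectional TEM, because it depends on geometry, fill and grafting.

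5. Directional oxygen etch time will equal residue thickness divided by the in-hole rate, plus overetch, provided enough mask survives.

6. After fluorocarbon etching and stripping, we will verify well opening and diameter.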